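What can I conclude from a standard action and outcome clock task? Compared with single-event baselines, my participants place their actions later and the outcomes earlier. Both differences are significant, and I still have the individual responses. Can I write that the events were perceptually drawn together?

These data come from people who experience two events and then report one, occasionally the wrong one. That alone shifts both means inward by roughly the error rate times the delay, so significance cannot establish a perceptual effect.

Keep every response, timed from the action. Build each participant's action and outcome densities, fA and fO, from baseline. Fit (1 − p)fA + p·fO to action judgments and its mirror image to outcome judgments. Compare AIC with null and causal-inference models. Your claim gains support where causal inference wins by more than about 2.5.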